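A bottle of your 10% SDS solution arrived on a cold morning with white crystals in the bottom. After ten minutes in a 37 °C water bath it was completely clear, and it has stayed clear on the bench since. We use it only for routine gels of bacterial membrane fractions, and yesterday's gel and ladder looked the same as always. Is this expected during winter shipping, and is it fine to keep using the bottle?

Yes, this is expected in winter, and the bottle is fine to keep using. SDS comes out of a 10% solution below roughly 15 °C and redissolves unharmed on warming, so your water bath was the right treatment. The clear solution and normal gel confirm that it has recovered.

Store it tightly capped at room temperature, away from cold windows and out of the fridge. If crystals return after a chilly night:

1. Loosen the cap and warm the bottle at 37 °C until clear.
2. Swirl gently to even out the concentration without making foam.
3. Check that every crystal has gone before pipetting, because the liquid above them is weaker than 10%.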